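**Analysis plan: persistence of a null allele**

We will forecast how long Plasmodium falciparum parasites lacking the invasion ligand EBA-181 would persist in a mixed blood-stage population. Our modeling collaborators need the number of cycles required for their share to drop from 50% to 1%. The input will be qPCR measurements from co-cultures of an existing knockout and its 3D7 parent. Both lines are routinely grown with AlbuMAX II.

The forecast is inversely proportional to the fitness cost, and that cost can depend heavily on the supplement. An invasion-ligand knockout can decline almost imperceptibly in AlbuMAX while its ratio to the parent falls by nearly half per cycle in human serum. Whether EBA-181 loss behaves this way is unknown, so we will estimate its cost in both media concurrently.

1. The base medium will be RPMI 1640 with 25 mM HEPES, 2 mM L-glutamine and 50 µM hypoxanthine. One arm will receive 0.5% AlbuMAX II, and the other 10% O+ human serum without heat inactivation. Supplement lots and O+ erythrocytes will remain fixed.
2. Each line will spend two cycles alone in each medium. Synchronized rings will then be combined equally in duplicate 5 mL cultures at 5% hematocrit and 1% parasitemia.
3. Cultures will be fed daily and diluted to 1% every second cycle. We will collect DNA at cycles 0, 2, 4, 6 and 8.
4. The knockout fraction, p, will be read against qPCR standards containing 0, 25, 50, 75 and 100% knockout DNA.
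5. Within each arm, we will fit ln[p/(1−p)] = a − st, where t counts 48-hour cycles, and report s with its confidence interval.
6. For positive s, the time from 50% to 1% is ln(99)/s, or about 4.6/s cycles. If the interval for s includes zero, we will give only a minimum persistence time.
7. Any difference between arms will be confirmed with a second serum lot and an independent or complemented line.

If the two costs agree within narrow intervals, the modelers will receive one forecast labeled with both media. Otherwise, they will receive a separate forecast for each medium and will run their model with each.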